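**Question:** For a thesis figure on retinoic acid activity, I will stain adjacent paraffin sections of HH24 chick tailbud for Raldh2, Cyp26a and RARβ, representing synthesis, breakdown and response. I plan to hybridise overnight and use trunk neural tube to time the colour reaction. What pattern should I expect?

**Best answer:** Your third panel equates a process with one possible outcome. Where that outcome also depends on local circumstances, the process gets underestimated. A nuclease can cut fission yeast DNA efficiently yet fail a killing assay, because breaks near dispensable chromosome ends are survivable.

Likewise, tailbud cells can receive retinoic acid without making much RARβ. Expect Raldh2 present, Cyp26a gone and RARβ weak, falsely suggesting a source with no local response.

Use Crabp2 for that panel. It carries DR1/DR2 response elements rather than DR5, which may be why it works here. At HH24 it should mark mesoderm progenitors and the neural part of the chordoneural hinge, sparing distal notochord. Trunk staining won't validate it, so check that 24 hours in 5 µM RAR and RXR antagonists reduces it in HH19-22 tailbud explants relative to vehicle.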